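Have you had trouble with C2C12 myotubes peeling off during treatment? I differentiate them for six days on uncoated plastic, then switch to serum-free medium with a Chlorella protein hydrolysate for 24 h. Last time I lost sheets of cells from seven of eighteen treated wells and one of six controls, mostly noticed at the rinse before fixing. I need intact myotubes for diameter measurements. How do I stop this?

Peeling is common by day six on bare plastic, as myotubes start contracting, and serum withdrawal makes it worse. I'd coat with 0.1% gelatin, or thin Matrigel if that fails, and start treatment on day four.

Skip the rinse. Add an equal volume of warm 8% paraformaldehyde directly to the medium, fix for 15 minutes, then wash. Pipette slowly down the wall and avoid vacuum aspiration throughout.

Seven of eighteen versus one of six is too few to blame the hydrolysate. Photograph wells before fixing, which also gives you backup diameter measurements. If treated wells are already lifting, check the medium's pH and osmolality, lower the dose, or keep 0.5 to 2% horse serum in every group.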